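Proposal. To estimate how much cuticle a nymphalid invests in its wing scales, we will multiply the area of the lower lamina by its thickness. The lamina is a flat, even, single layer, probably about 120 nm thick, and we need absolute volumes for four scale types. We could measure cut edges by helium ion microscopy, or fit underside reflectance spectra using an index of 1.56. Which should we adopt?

Review. One might fear that local readings would misrepresent the whole sheet, but its evenness answers that.

What separates the options is that one observes a dimension, while the other deduces it through a simplified physical description. Any steady mismatch between that description and the object passes into every estimate, so the results can agree closely and all be wrong.

Here the spectral fit could return 140–145 nm for a 120 nm sheet, inflating the lamina's cuticle budget by about a fifth.

Choose the cut edges. Lamina peaks and troughs can occur 40–80 nm redward of where sectioned thickness puts them, which a fit reads as 20–25 nm of additional material. The discrepancy is unexplained, and survives allowance for tilt and metal coating. Tilt the stage until the visible face flips from upper to lower, and make at least twelve measurements across three scales per type. Experience elsewhere is mixed, so if you later want the speed of spectra, first pair them with sections over several thicknesses, fit your own offset, and confirm it on fresh specimens.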